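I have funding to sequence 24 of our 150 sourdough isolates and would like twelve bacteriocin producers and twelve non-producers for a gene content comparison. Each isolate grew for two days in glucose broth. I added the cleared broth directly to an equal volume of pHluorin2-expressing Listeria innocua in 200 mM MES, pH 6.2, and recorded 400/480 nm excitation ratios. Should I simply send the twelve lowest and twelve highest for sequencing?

Hold the order until you have rechecked both ends of that ranking. These cultures are probably near pH 4 and full of lactate. Such broth can weaken the fluorescence and remove both excitation peaks even in your buffer. Producers could land in your negative group and vice versa, blurring any genetic association. Two wavelengths cannot show whether the peaks survived.

1. Adjust all the supernatants to pH 6.2 with NaOH and repeat the 1:1 exposure for 30 minutes. Include sterile medium, 10 µg/mL nisin, and neutralized broth from a known producer and non-producer.
2. Collect 520 nm emission with excitation at 400, 440 and 480 nm.
3. Require F440 to be lower than the mean of F400 and F480 in every well. Leave failures unclassified until you have checked their pH and rerun them.
4. For passing wells, use R = F400/F480 to calculate percent intact = 100 × (R − Rnisin)/(Rmedium − Rnisin).

Choose candidates at or below 50% and comparators near 100%, then confirm them with fresh, adjusted supernatants. Comparators may still carry bacteriocin genes that are silent under these conditions or whose products spare this sensor.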